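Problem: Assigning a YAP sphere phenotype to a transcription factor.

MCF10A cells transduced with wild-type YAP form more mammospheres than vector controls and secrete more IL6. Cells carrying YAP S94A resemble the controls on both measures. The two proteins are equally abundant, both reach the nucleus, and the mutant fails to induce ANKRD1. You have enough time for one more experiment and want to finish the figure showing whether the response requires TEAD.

The usual first move is a co-immunoprecipitation confirming that S94A has lost TEAD binding. That cannot tell you what else it has lost, and neither can your existing controls. S94A also weakens association with serum response factor (SRF). In basal-type mammary cells, it can abolish IL6 and sphere responses that TEAD depletion increases.

Spend the experiment on depleting TEAD in cells expressing wild-type YAP.

1. Measure the TEAD paralogs and target those expressed together, typically TEAD1, TEAD3 and TEAD4, with stable shRNA.
2. Combine vector or wild-type YAP with control or TEAD shRNA. Add SRF shRNA if possible. Avoid hyperactive YAP, because anchorage-independent growth confounds sphere counts.
3. Check viability and confirm that CYR61 and ANKRD1 fall. If they persist, the test is uninformative. CTGF is unsuitable because it responds to both factors.
4. For each readout, calculate (YAP minus vector under knockdown) / (YAP minus vector under control shRNA). Inspect the raw values for baseline shifts.
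5. Read a ratio near zero in healthy cells as support for a requirement, and one near or above one as evidence against it. Intermediate values suggest partial dependence or incomplete knockdown.
6. When time allows, check specificity by restoring shRNA-resistant TEAD. Versions unable to bind DNA or YAP show whether the transcriptional complex is involved.
7. If TEAD is dispensable, nominate other factors by target-set enrichment among genes induced within hours of YAP activation. Deplete each, then test whether S94A weakens its binding and whether its loss reduces YAP promoter occupancy.

Evidence for the SRF mechanism is thin and confined to basal-type cells, so use the SRF knockdown to check it in yours. Knockdown also cannot exclude a role for residual TEAD. Until the results arrive, the legend should say only that the region around S94 is required.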